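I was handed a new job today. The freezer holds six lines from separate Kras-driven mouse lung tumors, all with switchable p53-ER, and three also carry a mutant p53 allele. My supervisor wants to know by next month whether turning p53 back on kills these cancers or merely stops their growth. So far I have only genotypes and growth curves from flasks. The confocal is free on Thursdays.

My first instinct is to film monolayers, but the answer has to describe tumors. These cells can arrest on plastic with no detectable death, yet arrest and undergo apoptosis in Matrigel, as they do in mice. I could get a tidy, wrong "arrest only." Staurosporine wouldn't warn me, since it doesn't need p53 to kill. So gels will be my main experiment, with all six lines also on plastic.

I'll suspend about 5,000 cells per well in cold 3:2 Matrigel and medium on chambered coverslips, set them at 37°C, and add medium on top. If control colonies merge, I'll seed fewer.

After 48 hours I'll start 100 nM 4-hydroxytamoxifen or vehicle, replaced daily. Cells with no fusion get the same treatment in both formats to reveal drug toxicity.

At 72 hours I'll stain with calcein AM and ethidium homodimer. The gels must stay whole, or I may lose the dead cells. I'll score dead / (live + dead) over several planes.

Parallel gels get an hour in 2% paraformaldehyde and another in 1% glutaraldehyde. The latter preserves the gel but fluoresces, so I'll quench and inspect the background. Then I'll permeabilize, block, and stain overnight for cleaved caspase-3, trying 1:200 first.

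For arrest, I'll pulse separate wells with EdU, dissolve the gels in cell recovery solution for 45 minutes at 4°C, and trypsinize for flow cytometry.

Each format gets compared with its own vehicle. I'll call apoptosis only if dead fraction and caspase both rise, and not solely in big colony centers, where cells die anyway. Arrest may well accompany it.

The case for this rests on one mouse system, and other labs' results are mixed, so my paired cultures are a real check. I'll show both, labeled, and request tumor sections for TUNEL and Ki67, noting grade because high-grade tumors are the likeliest responders.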